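# Teratomas from doxycycline-dependent pig iPSCs can shrink when doxycycline stops

In teratoma assays of inducible iPSCs, you usually give doxycycline briefly or not at all, then expect grafts to grow and mature for weeks to months. Tumors from doxycycline-dependent porcine iPSCs can instead regress on withdrawal, even after seven weeks of induction. The evidence is anecdotal and comes from a single line. As a rough guide, shrinkage starts in about three days, and a tumor near 10 mm across can fall to about half that size within a week.

In culture, these cells need doxycycline to stay undifferentiated. Continued dependence on the reprogramming transgenes after engraftment could explain the shrinkage, but the cause isn't established.

Regression is known for an incompletely reprogrammed XXY line with inducible OCT4, SOX2, c-MYC and KLF4, grown in LIF/2i and grafted subcutaneously into NOD-SCID mice. Whether it extends to other lines or graft sites isn't established. The usual long wait without doxycycline still suits lines that stay pluripotent with their transgenes off.

For a dependent line, start by injecting 1.5 million cells and giving 2 mg/mL doxycycline in the drinking water for about seven weeks. Then withdraw it and harvest one week later. This schedule is workable, though it isn't known to be better than others.

Allow spare animals. Plan for tumors in roughly half of mice on doxycycline and none within four weeks without it, although that wait could miss slower tumors. FGF-grown cells can fail to form tumors even on doxycycline.

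The schedule is working if tumors grow during induction and contain donor-derived markers of all three germ layers at harvest. A week after withdrawal, sections show βIII-tubulin, smooth muscle actin and SOX17 in tissue expressing the donor reporter. βIII-tubulin alone is thin evidence of ectoderm, so look for matching histology.

Withdrawal may remove only undifferentiated cells and leave differentiated tissue intact, making an early harvest unnecessary. To find out what your line needs, split tumor-bearing mice between continued doxycycline and plain water, measure daily, and stain both groups.

If tumors already contain all three donor lineages on doxycycline, skip withdrawal. If they hold steady or grow without it, you can wait. If they shrink only after withdrawal, harvest promptly. In that case, the first thing to try is timing by size, although its benefit isn't established: withdraw as each tumor approaches 10 mm, measure daily, and harvest at one week, or sooner if it halves or falls to 5 mm.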